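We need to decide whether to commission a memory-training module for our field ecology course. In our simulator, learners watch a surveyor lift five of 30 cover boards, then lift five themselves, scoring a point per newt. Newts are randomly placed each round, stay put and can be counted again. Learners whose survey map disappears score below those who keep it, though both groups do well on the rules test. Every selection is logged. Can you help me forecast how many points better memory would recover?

Classify each learner's strategy before putting the score gap into your forecast. When a map disappears, a minority may repeat the surveyor's entire search, empty boards and all, even though they know the rules. They already remember the locations, so training that ability could recover far less than the average suggests.

Take the rounds in which the surveyor found at least one board empty. Flag learners who selected the identical five boards in half or more of them, and see whether other thresholds change the picture. Compare the flagged share between groups.

For each learner, calculate expected points forgone per round as (1−p)M + pF. Here M counts known newts passed over, F counts known empty boards lifted, and p is the chance of a newt under any other board. Work out the group difference for everyone, then without the flagged learners. Neither figure is a guaranteed training gain, and the split is descriptive because losing the map affects who gets flagged.

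If little difference remains, postpone the purchase. Test recall of boards and their contents separately, and ask the copiers about their goal, since they might be forgetting outcomes, saving effort or treating the exercise as a recall test.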